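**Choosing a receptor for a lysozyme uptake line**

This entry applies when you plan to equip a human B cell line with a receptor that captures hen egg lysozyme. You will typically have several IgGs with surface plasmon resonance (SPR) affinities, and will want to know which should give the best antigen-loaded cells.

1. Retain clones within severalfold of the SPR leader. In one anti-insulin pair on immature mouse B cells, the roughly twofold weaker binder holds antigen about tenfold longer, which justifies checking with lysozyme.
2. Express each on cells and gate on equal Fab staining, so receptor abundance cannot decide the order.
3. Titrate lysozyme to saturation, because occupancy is background-subtracted signal divided by its maximum.
4. Chase labeled lysozyme with excess unlabeled lysozyme, which limits rebinding while you time its loss.
5. Take the leader in occupancy and retention as your best bet.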